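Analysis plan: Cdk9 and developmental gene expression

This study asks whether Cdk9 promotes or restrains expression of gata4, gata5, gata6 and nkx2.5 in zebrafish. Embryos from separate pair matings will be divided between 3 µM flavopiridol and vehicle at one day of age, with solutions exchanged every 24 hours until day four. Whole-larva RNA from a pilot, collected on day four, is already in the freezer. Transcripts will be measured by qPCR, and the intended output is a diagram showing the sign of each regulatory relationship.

Larvae held continuously in flavopiridol do not necessarily have continuously low Cdk9 activity. Polymerase II Ser2 phosphorylation can drop and then regain control levels by day four, and an initially reduced transcript can finish elevated. Expression can also rebound under sustained suppression. Signs based on the final harvest alone could therefore be backwards.

Sampling. We will collect RNA and protein from both arms after 3, 6, 24, 48 and 72 hours of exposure. Paired measurements at the first and last times will take priority.

Target activity. Blots will cover phospho-Ser2, total polymerase II, Cdk9 and a loading control. The activity index will be phospho-Ser2 per unit of total polymerase in treated larvae, divided by the same quantity in vehicle siblings of equal age. If no total polymerase antibody is suitable, we will use the loading control and acknowledge that polymerase abundance is unresolved.

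Primary analysis. Each gene's sign will come from the earliest collection with an index clearly below one across matings. Reduced expression then will be scored as apparent promotion by Cdk9, and increased expression as apparent restraint. Genes without a clear change will remain unassigned.

Later collections. An index returning towards one will be taken to suggest adaptation, with increased Cdk9 as secondary evidence only. Expression reversals will be flagged as possible rebound even where the index stays low. Persistent malformations will not count as proof of inhibition.

Validation. Because flavopiridol inhibits several kinases, signs will be checked by genetic depletion, with protein loss quantified. A negative result after slight depletion will be considered inconclusive.

Reporting. The pilot will be described only as a prolonged-exposure response that may involve compensation or restored activity. Existing support for recovery is sparse and semi-quantitative, so our own series will determine its timing. We will not assume that recovery causes any expression change, or that whole larvae represent the heart.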